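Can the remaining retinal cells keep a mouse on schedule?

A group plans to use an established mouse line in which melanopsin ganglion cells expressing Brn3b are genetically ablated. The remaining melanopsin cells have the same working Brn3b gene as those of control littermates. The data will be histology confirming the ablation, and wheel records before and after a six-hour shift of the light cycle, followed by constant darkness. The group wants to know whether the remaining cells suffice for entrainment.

Most people would simply check whether the ablated mice follow the light cycle, and here that is correct. The reason follows from how the surviving population is formed.

Let A be the full set of melanopsin cells, and K the set that the ablation removes. The animal is left with S = A − K. Membership in S means that a cell survived. It may contain no Brn3b, or perhaps too little to trigger its removal.

That distinction matters when S is labeled "Brn3b-negative" and assumed to be untouched by deletion of the gene. Embryonic Brn3b deletion from melanopsin cells shrinks even the M1 cells supplying the suprachiasmatic nucleus, and males entrain less robustly. A knockout study must therefore include those cells, examine their expression and grade the behavior.

In this design, however, cells are removed and the survivors keep their gene. The claim being tested is that an animal with only S can entrain. The amount of Brn3b in S appears nowhere in that claim, so the inference holds whether the survivors express it weakly, unevenly or not at all.

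The usual steps follow. First, use the histology to confirm that K is gone. Second, check that activity repeats every 24 hours with a stable relation to lights-off, running littermates alongside. Third, check that onsets move to the new schedule after the six-hour shift, since a clock that merely runs near 24 hours would not follow it. Fourth, check that the rhythm in darkness begins from the shifted phase, which separates entrainment from simple suppression of running by light.

If the ablated mice meet these criteria, conclude that the surviving cells suffice for entrainment. If they fail while their littermates pass, conclude that the survivors are insufficient under that lighting.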